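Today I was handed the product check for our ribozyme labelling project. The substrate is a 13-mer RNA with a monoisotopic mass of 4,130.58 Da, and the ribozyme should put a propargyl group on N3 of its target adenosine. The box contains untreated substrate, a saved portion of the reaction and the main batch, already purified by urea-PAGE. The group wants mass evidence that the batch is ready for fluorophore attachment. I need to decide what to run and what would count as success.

I should measure all three tubes and expect the main batch at +28 Da, with +38 Da in the crude portion. If I demanded +38 throughout, I could throw away a good preparation.

The reason is that an alkyl group on N3 makes C2 electrophilic. Water opens the six-membered ring, but I must not stop my calculation at that formamide, because it loses its formyl group during gel purification. What remains is an aminoimidazole that still carries the alkyne.

First, I will write down the targets: 4,168.60 Da for the intact adduct (+38.02), 4,186.61 for the formamide (+56.03) and 4,158.61 for the deformylated product (+28.03).

Second, I will desalt the samples and acquire them in one session, using the untreated substrate as my reference. A fall of 10 Da from crude to purified would point to opening and deformylation. I should not explain it as alkyne damage or label the peak dimethylated or formylated.

Third, I will try a small copper-catalysed click with biotin azide and run it beside unclicked RNA. A gel shift would show that the batch can take the fluorophore.

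Fourth, if anything is unclear, I will digest to nucleosides and run positive-mode LC-MS, extracting m/z 296.13 for the expected product, 324.13 for the formamide and 306.12 for the intact adduct. The 260 nm trace may show only a smaller adenosine peak, since the product seems to absorb weakly and can sit under guanosine. Persistent 306.12 would send me to retention standards for the stable N1, N6 and 2′-O isomers.

I cannot reuse this expectation everywhere. Conversion appears essentially complete for propargyl, but methyl and allyl can leave all three forms. Propargylated 1-deaza- and 7-deazaadenosine stay at +38, with some depurination for the former, and deoxyadenosine gives an additional, apparently abasic product. The pathway is also inferred, with its rate and triggering step unknown, so after any different workup I will search for all three masses again.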